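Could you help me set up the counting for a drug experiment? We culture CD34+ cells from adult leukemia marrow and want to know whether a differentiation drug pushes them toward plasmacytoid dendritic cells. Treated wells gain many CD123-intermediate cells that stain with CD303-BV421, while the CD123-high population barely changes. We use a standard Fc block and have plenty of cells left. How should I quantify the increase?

Most people would gate on a fluorescence-minus-one control, but that cannot reveal nonspecific antibody binding. Your intermediate cells may capture anti-CD303, probably through CD64, despite standard blocking. Restain both treatment groups, comparing your block with purified human IgG plus TruStain FcX. Use 2.5 µL each in 50 µL total, titrating the IgG, wait 15 minutes at room temperature, and stain without washing. False signal should largely vanish while CD123-high staining remains. Count CD123-high cells retaining CD303. This is unproven in leukemia cultures, so check persistent intermediate staining against CLEC4C mRNA in sorted cells.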